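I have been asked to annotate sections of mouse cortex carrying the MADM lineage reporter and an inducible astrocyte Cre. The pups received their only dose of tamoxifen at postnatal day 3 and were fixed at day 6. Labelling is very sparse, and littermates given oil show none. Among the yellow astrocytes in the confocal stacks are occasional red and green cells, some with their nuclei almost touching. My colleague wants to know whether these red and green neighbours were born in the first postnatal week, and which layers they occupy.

The label was switched on only three days before fixation. With this reporter, a red cell and a green sister arise when recombination after DNA replication is followed by mitosis. The division that made such a pair must therefore have come after the tamoxifen.

When would I distrust a close pair? I would distrust it if the label had been introduced in the embryo and the tissue collected weeks later. Sister astrocytes separate less as the cortex matures, and some apparently stay together, so roughly a fifth of labelled cells can still be paired at three weeks, when division has almost stopped. That problem requires old labelled pairs to be mixed with new ones. Here no red and green pair can be more than three days old, and the blank oil controls argue against earlier leaky recombination. I can read these pairs as recent divisions and score them in the ordinary way.

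1. I will confirm that each red or green cell is an astrocyte from its morphology.
2. I will step through the optical sections to make sure that each candidate contains two distinct cell bodies, one red and one green. Yellow cells stay out of the count, because they can arise without division.
3. I will check the surrounding tissue for other labelled cells and flag any cluster in which the partners are ambiguous.
4. I will measure the distance between nuclear centres in three dimensions and call a pair close if that distance is below one mean nuclear diameter.
5. I will assign each close pair to a layer and summarise the counts by pup.

My report will say that these cells were born between days 3 and 6, and will show where they lay at fixation. The injection date already supplies the timing, so the question needs no further experiment.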